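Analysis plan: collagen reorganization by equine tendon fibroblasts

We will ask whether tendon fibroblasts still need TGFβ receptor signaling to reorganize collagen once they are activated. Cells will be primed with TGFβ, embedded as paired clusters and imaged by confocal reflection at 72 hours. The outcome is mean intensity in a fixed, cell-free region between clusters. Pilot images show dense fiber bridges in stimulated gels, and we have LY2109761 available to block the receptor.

Remodeling can fall and then rise as the dose of a TGFβ receptor inhibitor increases. In human dermal fibroblasts, LY2109761 suppresses it near 2 µM but induces it through MEK–ERK at 20 µM, even without TGFβ. SMAD stays silent and cells stay viable, so those checks cannot validate a single dose. The evidence comes from one culture system, and we must locate the equine window ourselves.

We will test 0, 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ added 90 minutes later. DMSO will be matched at no more than 0.2%.

Provided TGFβ clearly raises the signal, inhibition will be calculated as (T − D)/(T − C), where T is TGFβ alone, D is TGFβ plus drug and C is vehicle. We will inspect every dose before fitting, since a monotonic curve would conceal a rebound. Inhibitor-only signal above vehicle will count as stimulation by the drug.

Receptor dependence will be judged from the whole series. Subsequent work will use the lowest dose that silences SMAD and suppresses remodeling without increasing cell death or the ratio of phospho-ERK to total ERK.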